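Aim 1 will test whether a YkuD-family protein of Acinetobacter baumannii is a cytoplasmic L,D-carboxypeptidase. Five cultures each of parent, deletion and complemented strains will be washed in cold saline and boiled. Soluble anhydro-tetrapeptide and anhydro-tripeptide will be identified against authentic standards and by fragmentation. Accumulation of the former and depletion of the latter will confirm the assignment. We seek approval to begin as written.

Reviewer's response: Misidentified peaks would be the usual concern, but standards and fragmentation take care of that.

My reservation is that the supposed substrate and product are both offcuts of a structure that the deletion may itself alter. Offcuts sample their source, so one can rise and the other fall without any change in the conversion between them.

If this protein is a periplasmic L,D-transpeptidase, the mutant's wall will lack the tripeptide stems it normally generates, and turnover will release tetrapeptide in their place. All five cultures would meet your criterion, complementation would restore the balance, and both reaction and compartment would be wrongly assigned.

Please revise before starting, since losing either enzyme predicts your confirming result. Add UDP-MurNAc-tetrapeptide to the analytes, because it accumulates without the carboxypeptidase and stays undetectable without the transpeptidase. Include a muramidase profile of each strain's sacculi, treating loss of 3-3 links and tripeptide stems as evidence for a transpeptidase. Also budget for ampG deletions in parent and mutant, with analysis of cells and supernatant. Your hypothesis predicts that, once fragments can no longer be imported, the two will stop differing in anhydro-tetrapeptide.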